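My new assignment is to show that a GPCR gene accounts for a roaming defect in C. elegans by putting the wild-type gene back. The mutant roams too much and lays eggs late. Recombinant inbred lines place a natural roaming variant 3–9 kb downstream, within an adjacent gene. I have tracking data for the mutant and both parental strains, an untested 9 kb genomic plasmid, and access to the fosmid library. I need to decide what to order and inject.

A short fragment rescues most worm genes, but a causal variant outside this one makes me suspect regulation from a distance. I could order one fosmid that covers the gene and the interval. However, that would treat the interval as the edge of the regulatory region, when it only marks where the parents differ. Elements identical in both could be essential and much farther out, on either side.

First, I will check independent alleles and run complementation tests for roaming. Otherwise I could not tell a wrong gene from an incomplete transgene.

The main decision is to make the very first injection broad. I want about 25–40 kb upstream and a similar length downstream, with the adjacent gene intact. I must not skimp upstream just because the variant is at the other end. This is more than one fosmid holds, so I will order overlapping clones and let them recombine in the array. Each goes in at about 10 ng/µL with a fluorescent marker.

In the same session I will inject each fosmid singly, the 9 kb plasmid, and the marker alone, since markers can shift behavior. I will keep at least three independent lines from every mixture and assay each at least three times. Roaming and egg laying get separate scores, because they may depend on different tissues.

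Should only the combined clones restore roaming, I will cut back each end to locate what is required. I will also disrupt the GPCR gene in the mixture to exclude rescue by a passenger gene. Should nothing work, I will extend the span or try complex genomic carrier DNA before abandoning the candidate. Any later reporter must rescue roaming before I use it to suggest a site of action.

The distances are a starting guess from one locus, where neither flank was separately shown to be necessary. My trimmed versions will test both.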